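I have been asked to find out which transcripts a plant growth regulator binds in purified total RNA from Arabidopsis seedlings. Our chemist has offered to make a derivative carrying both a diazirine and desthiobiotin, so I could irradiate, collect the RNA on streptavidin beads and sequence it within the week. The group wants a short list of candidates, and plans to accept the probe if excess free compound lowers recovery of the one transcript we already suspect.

A rushed list could omit the real target. Desthiobiotin or its linker seems to bind RNA weakly, and irradiation fixes those contacts, raising background even when competition works. I will request a diazirine probe with a small alkyne, crosslink it, and only then click on desthiobiotin azide. Losing about half the material is worth the cleaner capture. I will call hits against a matched diazirine-alkyne probe without the ligand. The evidence comes from one bacterial riboswitch, so I will first check by RT-qPCR that my suspect is recovered better than unrelated seedling transcripts.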